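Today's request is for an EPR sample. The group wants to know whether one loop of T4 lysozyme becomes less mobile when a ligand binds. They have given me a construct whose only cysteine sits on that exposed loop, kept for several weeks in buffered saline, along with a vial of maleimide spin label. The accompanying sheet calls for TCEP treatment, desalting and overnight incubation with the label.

A spectrum will not tell me which residue carries the label. This cysteine may have formed a disulfide dimer that TCEP leaves intact, and overnight the maleimide could attach to lysines, which might still sense binding. I need to see monomer on a nonreducing gel first. I will try 10 mM DTT for 30 minutes at room temperature, adjusting until the dimer disappears. Then I will desalt thoroughly, label straight away for two hours with a fivefold excess, and confirm the site by peptide mapping before interpreting any loop motion.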